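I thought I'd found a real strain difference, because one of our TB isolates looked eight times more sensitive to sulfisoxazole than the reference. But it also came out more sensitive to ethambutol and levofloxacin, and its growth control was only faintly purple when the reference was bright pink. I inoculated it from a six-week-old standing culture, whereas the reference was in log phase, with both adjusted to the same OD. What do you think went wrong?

Most likely the old culture gave you far fewer actively growing cells. After six weeks standing, much of the OD comes from dead or slowly recovering bacteria. Assuming this is resazurin, a faintly purple control means the plate wasn't ready to read, so even partial inhibition left wells blue. That explains why three unrelated drugs all looked more potent, and sulfonamides are especially sensitive to inoculum size.

Subculture the isolate once or twice, or start from frozen stock, and grow both strains identically to an OD600 of about 0.4 to 0.8. Let clumps settle, dilute to about 100,000 CFU/mL in the wells, and plate both inocula for counts. Include spare growth controls to test with dye from about day seven, and develop each strain's plate only once its control turns fully pink within 24 to 48 hours.

If the isolate still lags with matched counts, it may simply grow or reduce dye slowly, so give it longer and check for visible pellets. If the controls match and all three MICs stay low, consider a more permeable envelope. If only the sulfisoxazole difference remains, at fourfold or more across three independent cultures, you may have your strain difference after all.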